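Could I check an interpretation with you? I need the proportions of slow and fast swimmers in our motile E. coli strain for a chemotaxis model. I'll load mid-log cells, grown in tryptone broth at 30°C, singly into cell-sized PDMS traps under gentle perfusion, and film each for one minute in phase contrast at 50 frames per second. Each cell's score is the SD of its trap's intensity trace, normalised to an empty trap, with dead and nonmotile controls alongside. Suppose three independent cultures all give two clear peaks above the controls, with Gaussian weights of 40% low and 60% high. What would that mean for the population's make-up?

Two peaks in three independent cultures would convince me that the pattern is reproducible. With both above the dead and nonmotile controls, the lower one is unlikely to be just camera noise, Brownian motion or jostling by the perfusion. The harder step is going from two kinds of recording to two kinds of cell.

Ordinary running and tumbling probably wouldn't produce the split. Those alternate on a scale of seconds, so a minute averages over many events. Gradual exhaustion also seems an unlikely explanation, since perfusion and oxygen-permeable PDMS should keep the cells supplied during such short recordings.

Slower switching is a more serious possibility. In a trap its own size, a bacterium may spend minutes moving freely, then lodge against a wall or settle into an orientation where it only wobbles, and later escape. If identical cells each spent 40% of their time in that quieter state, one-minute films would give your two peaks and their weights. Every culture would agree, because the traps are the same. Your data could therefore describe how cells divide their time just as well as how the population divides into types.

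The score adds a related ambiguity. The SD measures how much the intensity varies, with little regard to how quickly. A cell covering the same positions twice as fast can give nearly the same value, while a longer cell or a different orientation can change it considerably. Normalising to an empty trap doesn't remove that, so even lasting differences need not be differences in speed.

I would read the result as 40% of recordings showing low fluctuation and 60% showing high, and leave those weights out of the model for now. Take the proportions from tracking freely swimming cells from the same cultures, following individuals over several runs to see whether their speeds stay distinct. Two subpopulations remain possible, and switching is only a risk, but I am confident these films alone cannot distinguish them.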